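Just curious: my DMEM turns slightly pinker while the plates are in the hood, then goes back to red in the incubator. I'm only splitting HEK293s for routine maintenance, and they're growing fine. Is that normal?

Yes, that's completely normal. DMEM is buffered by bicarbonate, which depends on the CO2 in the incubator to hold its pH. In the hood, CO2 escapes, the pH rises and the phenol red turns pinker. Back in the incubator, CO2 dissolves again and the colour returns. Plates shift quickly because they hold a thin layer of medium with a large surface area.

HEK293s won't mind this during a routine split, so there's nothing to change. If you have a big stack to get through, just take out a few plates at a time.

You may see the same thing in your medium bottle as it empties and the air space grows. Keeping it tightly capped between uses slows that down.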